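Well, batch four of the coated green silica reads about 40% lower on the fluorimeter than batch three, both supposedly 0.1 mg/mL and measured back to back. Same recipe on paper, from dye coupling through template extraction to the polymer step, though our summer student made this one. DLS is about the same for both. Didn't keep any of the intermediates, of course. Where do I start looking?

My first suspect is less dye per particle, from tired dye stock or harsher template extraction, but check the finished batches before remaking anything.

1. Dilute both into the same fresh buffer and reread. Assuming the dye is fluorescein, a modest pH difference could explain the whole gap.
2. Dry and weigh water-washed aliquots of both stocks. Losses during washing easily make a nominal concentration wrong, and similar DLS sizes won't reveal that.
3. Dissolve equal masses overnight in 1 M NaOH in the dark, then compare absorbance near 490 nm and fluorescence. This removes scattering and most quenching by the particle environment.

If batch four's digest absorbs less, it has less dye per milligram. Ask the student about the dye's age, solvent dryness, light exposure, extraction time and temperature, and whether any washes were coloured. TGA will show whether extra polymer or leftover template is adding weight instead.

If the digests match, the dye is present but quenched, so look at the polymer amount and completeness of extraction. Start with the polymer step if it involves polyethyleneimine (PEI). Such coatings can remove most of fluorescein's signal in mesoporous silica, so a difference in coverage could plausibly give your 40%. Zeta potential is a quick check for a coating difference, but matching values don't mean the embedded dye has the same environment.

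If it remains unclear, run a small batch together with fresh dye, keeping every intermediate and wash. Batch four may still be usable with its own calibration if only the labelling differs.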